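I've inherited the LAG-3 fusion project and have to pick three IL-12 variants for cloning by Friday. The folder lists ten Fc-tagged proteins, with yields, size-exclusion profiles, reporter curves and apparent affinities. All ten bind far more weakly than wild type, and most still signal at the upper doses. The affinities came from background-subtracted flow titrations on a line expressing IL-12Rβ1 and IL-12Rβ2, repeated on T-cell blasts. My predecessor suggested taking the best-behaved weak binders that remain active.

I first need to know what "weak binder" means here. If it meant weak against one purified chain, a variant could still be clinging to cells through the other, and attaching anti-LAG-3 might buy me nothing. But these numbers were obtained on intact cells with the full receptor, using proteins that had no targeting arm. All ten are already known to be poor at getting onto cells, which is the job the antibody will take over. My predecessor's suggestion holds, and I need no further screen.

I'll drop the variants that never signal, then take three of the remainder with good yields and clean monomer peaks. Each will be cloned onto anti-LAG-3 and onto our irrelevant antibody in the same format.

I'll evaluate them in the ordinary way, reporting control EC50 over targeted EC50 on reporters with and without LAG-3, with a free-antibody competition alongside. I won't put a predicted gain in Friday's summary, since the degree of weakening doesn't tell me how much activity will return. The cloning request can go in today.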